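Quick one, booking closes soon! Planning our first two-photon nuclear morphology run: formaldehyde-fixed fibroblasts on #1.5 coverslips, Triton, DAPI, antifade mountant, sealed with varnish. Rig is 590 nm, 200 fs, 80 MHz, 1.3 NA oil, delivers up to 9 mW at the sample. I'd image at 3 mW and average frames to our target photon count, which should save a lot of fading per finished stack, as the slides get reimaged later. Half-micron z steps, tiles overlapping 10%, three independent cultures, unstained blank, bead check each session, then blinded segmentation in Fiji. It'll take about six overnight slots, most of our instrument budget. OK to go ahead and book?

Let's work out what the lower power buys. Two-photon signal scales with power squared, so 3 mW needs about nine times the exposure of 9 mW for the same photon count. We only save fading if bleaching rises more steeply than signal. If it scales as power cubed, we get roughly a threefold saving. If it scales as the square, we get nothing, and any linear component makes the slow scan worse.

Steep bleaching is common with near-infrared excitation, but we are at 590 nm, where the light may do other things. Already excited DAPI may absorb another photon, and if that step is saturated at both powers, bleaching simply follows the number of excitations. Our peak intensity at 3 mW is already roughly a few hundred gigawatts per square centimetre, so we cannot assume we are below that point. The antifade also changes which bleaching routes dominate, and if it has oxidised and darkened, it may absorb this wavelength directly.

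Two photons here also deliver the energy of 295 nm light, enough to excite protein fluorescence, but the unstained blank will reveal that. Varnish solvent should matter little once cured and away from the imaged fields. Tile overlaps get extra exposure, though only over a modest area. None of these needs a change, but neither the blank nor the beads tell us whether the ninefold time cost protects DAPI.

I would book one short session before committing the six nights. On a spare slide in the same mountant, we take full stacks of fresh fields at 3, 6 and 9 mW to the same photon count, then compare signal loss using identical low-dose images before and after. We book at the fastest setting with acceptable fading and equally sharp nuclear outlines. I am unsure which power will win, but confident that the saving is too uncertain to stake most of the budget on.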